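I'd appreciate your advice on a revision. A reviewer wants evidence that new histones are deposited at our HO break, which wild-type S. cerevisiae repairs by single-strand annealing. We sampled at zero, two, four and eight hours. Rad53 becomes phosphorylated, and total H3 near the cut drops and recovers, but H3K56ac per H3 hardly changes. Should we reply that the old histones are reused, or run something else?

Don't claim reuse yet. Sirtuins seem to deacetylate incoming histones fast enough to flatten that ratio, even when Rad53 is phosphorylated. Repeat with and without 25 mM nicotinamide to inhibit them, from induction through the final sample. Add closely spaced points where the repair product appears, as any rise will probably be fleeting. Express (H3K56ac IP/input)/(H3 IP/input) relative to zero hours, showing the break and an uncut locus separately. A drug-dependent peak only at the break supports new deposition. This behavior is not widely tested, so let your data define the window.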